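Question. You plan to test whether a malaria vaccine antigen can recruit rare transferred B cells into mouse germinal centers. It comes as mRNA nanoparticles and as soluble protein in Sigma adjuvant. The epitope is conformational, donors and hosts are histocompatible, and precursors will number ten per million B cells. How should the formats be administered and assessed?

Model answer. Rejection of donor cells is an obvious concern, but the mice are histocompatible.

The subtler issue is whether dissimilar candidates should share a procedure, since any one setting favors the candidate nearest its optimum. In neuroscience, recorded and simulated grid cells swap ranks for pattern clarity depending on how time points are sampled. Here, injecting everything into muscle could suit the mRNA and make a useful protein seem inert.

That happens with HIV Env apex trimer in this adjuvant, which primes rare precursors intraperitoneally but hardly at all intramuscularly. For a malaria antigen it is only a suspicion, which a two-route pilot should settle. Give about 10 μg of protein intraperitoneally and sample the spleen. Give mRNA intramuscularly, add the same protein dose intramuscularly as a route control, and sample draining nodes. Compare antigen-specific donor cells in germinal centers on day 13.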